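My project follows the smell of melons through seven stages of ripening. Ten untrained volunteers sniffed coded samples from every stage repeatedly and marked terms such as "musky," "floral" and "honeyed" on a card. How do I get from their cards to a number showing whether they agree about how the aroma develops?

Calculate distances between ripening stages separately for each volunteer. With p as the proportion of sniffs on which a term was marked, use d(a,b) = √Σ(pₐ − pᵦ)², summing over terms. Then correlate the 21 unique distances between every two volunteers and average the correlations.

This works because one person's "musky" may be another's "honeyed." Correlating the terms directly counts that as disagreement, even after subtracting each term's average, whereas distances register a change whichever term carries it. The approach is only lightly tested, so check it against a few direct ratings of how different the samples smell.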